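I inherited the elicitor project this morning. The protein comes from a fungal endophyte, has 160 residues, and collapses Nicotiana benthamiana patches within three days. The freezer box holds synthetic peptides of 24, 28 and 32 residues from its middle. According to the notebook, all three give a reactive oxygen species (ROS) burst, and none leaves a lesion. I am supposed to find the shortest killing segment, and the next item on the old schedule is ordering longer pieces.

I cannot cross those segments off yet. A peptide that only triggers ROS may kill when fused to His-tagged maltose-binding protein (MBP), so ordering longer peptides could inflate my minimum. I will keep peptides for ROS and purify these same segments and truncations as uncleaved fusions. I will infiltrate at 1 µM, if that comfortably exceeds the whole protein's half-maximal dose, beside MBP and the full-length fusion. Only an intact fusion that repeatedly resembles MBP while a longer one kills counts as negative. The precedent is one family, so I will compare both formats directly.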